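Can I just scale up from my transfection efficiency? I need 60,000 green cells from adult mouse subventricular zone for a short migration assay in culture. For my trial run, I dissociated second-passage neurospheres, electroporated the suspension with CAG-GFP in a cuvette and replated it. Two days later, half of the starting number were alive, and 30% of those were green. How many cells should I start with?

Yes, ordinary scaling works here. Transfection efficiency becomes misleading when plasmid is electroporated from the lateral ventricle of a living adult mouse. That route mostly labels the ependymal layer and essentially misses the sphere-forming lineage, so a well-labeled wall can give no labeled spheres.

You electroporated dissociated sphere cells in a cuvette. The population you want was directly exposed to the DNA, and you measured expression in that same population. Direct transfection is the right choice for a question confined to culture.

Divide the number of green cells you need by the product of the live recovery and the green fraction. That gives 60,000 / (0.5 × 0.30) = 400,000 starting cells. Beginning with about 500,000 leaves room for handling losses and variation between runs.

Keep the cell density, DNA amount and pulse settings per cuvette the same as in your trial, and add cuvettes as needed. Start the migration assay at about two days, when you measured your efficiency, because unintegrated plasmid is diluted as the cells divide.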